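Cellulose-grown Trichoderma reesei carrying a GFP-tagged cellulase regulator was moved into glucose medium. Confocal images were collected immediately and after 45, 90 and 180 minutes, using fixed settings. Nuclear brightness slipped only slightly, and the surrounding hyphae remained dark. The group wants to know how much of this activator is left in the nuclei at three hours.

Pair each imaging time with an anti-GFP Western blot, and judge survival from the full-length band.

To see why, let P be intact nuclear fusion and R be released GFP. Brightness is proportional to P + R. If degradation destroys an amount x of activator but leaves its tag in place, the sum becomes (P − x) + (R + x), which is unchanged. Such retention seems to occur in this fungus, though the evidence is indirect, so dark hyphae offer no assurance. Electrophoresis separates the two terms by size.

Freeze biomass as each image is taken, extract cold with protease inhibitors, and load about 20 µg per lane. Retain bands down to free GFP at 27 kDa. Run untagged, lightly loaded GFP-only and stable-fusion controls to identify background, free tag and extraction damage.

Using unsaturated signals, calculate full-length/(all GFP-specific bands). If this remains high, brightness is a fair proxy. Otherwise, the fraction left is L(180)/L(0), where L is the loading-normalized full-length band, measured in nuclear fractions for a nuclear answer. The images alone establish only that fluorescence persisted.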